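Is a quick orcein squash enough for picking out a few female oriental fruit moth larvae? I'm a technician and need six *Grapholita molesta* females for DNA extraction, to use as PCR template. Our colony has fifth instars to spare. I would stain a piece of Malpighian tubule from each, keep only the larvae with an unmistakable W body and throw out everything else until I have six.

The body you are looking for forms from the many copies of the W chromosome in a female's polyploid nuclei. Males have no W and lack the body, so an unmistakable one identifies a female.

Trouble comes when people read the test in the other direction in older larvae. The body is relatively small in fifth-instar *G. molesta*, and in *Lobesia botrana* of that age some female nuclei show none at all. Anyone calling all the negatives male risks a skewed sex ratio or females in a male sample. For those jobs, you would use third instars or check the late-stage calls against gonads.

You, though, are throwing out everything that isn't clearly positive. An overlooked female costs you one spare caterpillar and another slide, and has no effect on what ends up in your DNA tubes. Fifth instars also give you more tissue.

Go ahead as planned: fix briefly in Carnoy, stain with 1.5% lactic acetic orcein, keep the carcasses cold while you look, and extract the first six convincing positives.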